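## Standard pipette solution can hide synaptic connections

When connections are counted by patching pairs of neurons, the method itself can hide them. In acute slices of rat hippocampal area CA3, paired whole-cell recording with standard internal solution misses most local excitatory connections between pyramidal cells. Fewer than 1% of tested pairs appear connected with ATP and GTP in the pipette, and about 4% without them. Voltage imaging, under different conditions and without pipettes, finds about 5%.

A low detection rate therefore does not by itself show that a circuit is sparse or that slicing severed its axons. In these slices, most pyramidal cells retain long axons, and putative contacts far outnumber detected connections.

## Why clean recordings are no reassurance

Pipettes approach cells under positive pressure and expel some solution. A possible explanation is that spilled nucleotides suppress transmission, although they could instead act inside the recorded cells.

A quiet, stable recording cannot reveal a connection that is already silent. Healthy inhibition is no guarantee either: disynaptic inhibition, relayed from one pyramidal cell to another through an interneuron, is about equally common with either solution.

## Recording without ATP and GTP

To count connections between rat CA3 pyramidal cells, omit both Mg-ATP and Na2-GTP (normally about 2 and 0.4 mM) from the internal solution. This works without replacement ions, in sequential paired recordings at 33–35°C in mostly juvenile tissue. Recovery appears to be only partial, since imaging finds more connections despite missing weak ones. Watch for rundown, a gradual decline in responses that nucleotide-free solutions can cause.

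## How far this reaches

Masking isn't established for other species, regions or setups that patch many cells at once. Patch recording can detect about 9% connectivity in mouse CA3, so do not carry a fixed correction factor across preparations.

If connectivity is unexpectedly low in another preparation, alternate standard and nucleotide-free solution between slices from the same animals, scoring blind. A clearly higher rate without nucleotides indicates masking. Rates of a few percent call for hundreds of tested pairs per solution.

Standard solution remains fine for showing that a connection exists, or for detecting disynaptic inhibition in rat CA3. The excitatory responses it does reveal there may be smaller, though that evidence is thin.

When counting pyramidal-to-pyramidal connections in rat CA3, default to nucleotide-free solution, expect to detect about 4%, and treat that as a lower bound. Elsewhere, report a low value as a detection rate with the solution stated, and do not call the circuit sparse on that evidence alone.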